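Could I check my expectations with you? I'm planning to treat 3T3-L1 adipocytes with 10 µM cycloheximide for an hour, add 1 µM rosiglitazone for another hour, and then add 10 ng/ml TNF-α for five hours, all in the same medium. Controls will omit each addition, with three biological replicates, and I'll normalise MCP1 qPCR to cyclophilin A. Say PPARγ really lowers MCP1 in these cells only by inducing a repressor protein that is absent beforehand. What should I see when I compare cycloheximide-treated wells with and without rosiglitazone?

Under the stated mechanism, rosiglitazone can still activate existing PPARγ and induce the repressor's mRNA, but repression requires that message to be translated. Cycloheximide arrives an hour earlier and stays throughout.

Incomplete inhibition is the main concern. A 10 µM dose is about 2.8 µg/ml, which typically blocks roughly 90% of mammalian protein synthesis and remains effective over seven hours. To preserve the full effect, a repressor starting from zero would have to work at about a tenth of its usual induced level. A slight residual effect is possible, but full repression is unlikely.

Cycloheximide can also raise MCP1 mRNA by preventing IκBα resynthesis and stabilising short-lived transcripts, and it can sensitise cells to TNF-α. These effects apply to both sets of wells being compared, so they should mainly shift the shared baseline.

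The TNF-α-stimulated, cycloheximide-treated wells should therefore show about the same normalised MCP1 with and without rosiglitazone, giving a ratio near 1. Both may be well above TNF-α alone. Rosiglitazone should lower MCP1 in the wells without cycloheximide, and the loss of that reduction when translation is blocked is the expected sign of an induced repressor.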